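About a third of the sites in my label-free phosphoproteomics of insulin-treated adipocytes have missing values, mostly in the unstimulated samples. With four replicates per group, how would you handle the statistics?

I would use limma for sites with enough measurements and analyse the on/off sites separately. Missingness concentrated in unstimulated samples probably reflects phosphorylation below the detection limit, so requiring complete data would discard some of your best insulin responses.

1. Remove contaminants and decoys, keep sites with localisation probability of at least 0.75, and log2 transform. Check identification counts and PCA to make sure one poor control run isn't causing the gaps.

2. Median normalise using sites measured in all eight samples. If insulin shifts much of that distribution, use spiked standards or a stable subset instead.

3. Test sites with at least three values per group without imputation. Use eBayes with trend=TRUE and robust=TRUE, and include adipocyte preparation in the design if samples are paired. A Benjamini-Hochberg FDR of 5% is reasonable, prioritising changes above 1.5-fold.

4. Report sites seen in at least three replicates of one group and at most one of the other as on/off candidates. Rank them by observed intensity and give detection counts rather than fold changes. Sites with two values in one group and at least three in the other can join the limma analysis, flagged as less certain. Set aside anything sparser.

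5. Check known responses, such as Akt Ser473 and TBC1D4 Thr642 (human numbering), and inspect chromatograms for your key hits. If treatment lasted hours, also correct for protein abundance.

If you need one ranked list, proDA is a good alternative because it models intensity-dependent dropout directly. If a downstream tool needs a complete matrix, use low-value imputation, such as the Perseus defaults of a 1.8 standard deviation downshift and 0.3 width, and trust only hits that survive repeated imputations. Avoid nearest-neighbour imputation here, since it tends to inflate missing basal values and shrink real responses.

Before starting, check that match between runs was enabled, as it may recover some of those weak basal signals.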